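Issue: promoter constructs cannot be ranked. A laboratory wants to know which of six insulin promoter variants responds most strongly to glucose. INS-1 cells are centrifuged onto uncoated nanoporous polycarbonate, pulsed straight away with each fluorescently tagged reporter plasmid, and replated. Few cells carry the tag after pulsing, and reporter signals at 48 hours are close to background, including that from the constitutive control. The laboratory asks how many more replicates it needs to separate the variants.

Repair delivery before calculating a sample size. The faint tag and silent constitutive control indicate that little DNA entered, so more replicates would mostly measure background. The leading suspect is the uncoated polycarbonate. Freshly centrifuged INS-1 cells receive very little plasmid on it, probably because being pressed onto a surface does not provide the adhesion needed to seal its pores. PVP is no remedy, and on limited evidence neither is fibronectin at this short delay. Alumina usually brings a dramatic improvement.

1. Obtain membranes with 200 nm pores and about 0.6% porosity, and apply roughly 12 nm of alumina by atomic layer deposition at 90 °C.
2. Compare them with the old membranes using only the tagged constitutive construct. Keep the waiting time you will use for the variants, and add untreated cells and cells pulsed without DNA.
3. Pellet about 2,700 cells/mm² onto each membrane at 200g for one minute. Pulse over 0.2 mg/ml plasmid in water, using electrodes 0.5 mm apart and two 40-second trains at 40 Hz, 28 V and 200 µs per pulse.
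4. Confirm uptake immediately. If it remains poor, look for clumping on spare membranes over several hours before increasing the voltage.
5. Reseed known numbers, and measure expression and absolute counts at 48 hours. Detached cells escape viability staining, and their loss could distort the ranking. If losses occur only with DNA, try a lower dose while checking that enough cells still express.
6. Repeat all six variants on the validated surface at low and high glucose, with a co-delivered constitutive reporter. Subtract background, normalise to that reporter, and divide the high-glucose value by the low-glucose value.
7. Estimate the replicates needed from the variation in these ratios between independent runs.

The sealing mechanism is inferred, and your own pilot must establish the achievable efficiency. Treat the original readings as uninformative about promoter strength.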